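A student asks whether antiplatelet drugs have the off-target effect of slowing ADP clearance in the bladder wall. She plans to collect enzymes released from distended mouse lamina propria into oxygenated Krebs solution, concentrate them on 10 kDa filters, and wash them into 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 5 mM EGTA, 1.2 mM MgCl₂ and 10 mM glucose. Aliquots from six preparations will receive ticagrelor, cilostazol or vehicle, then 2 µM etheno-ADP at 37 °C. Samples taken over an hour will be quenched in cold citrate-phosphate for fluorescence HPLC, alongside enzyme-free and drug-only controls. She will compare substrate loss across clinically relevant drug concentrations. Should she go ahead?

The drugs could interfere with fluorescence detection, and etheno-ADP could break down unaided, but HPLC separation and her drug-only and enzyme-free controls cover both. Preparations will differ in enzyme yield, but splitting each between drug and vehicle handles that. At 2 µM, the substrate is probably below the Km of the main nucleotidases, which suits a search for competitive inhibition.

The assay buffer is harder to dismiss. The enzymes are released into Krebs solution, which contains calcium, but tested in 5 mM EGTA with none added. EGTA binds magnesium weakly, leaving roughly 1 mM free, so NTPDases that accept either metal should retain some activity. However, their ADP hydrolysis can depend on which metal is present, and any strictly calcium-dependent activity will be lost, though results differ between labs on whether removing calcium blocks ADP breakdown. EGTA also binds zinc tightly, putting alkaline phosphatase and the ENPP enzymes at risk.

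Having the same buffer in the vehicle tubes does not rescue the comparison, because a drug cannot inhibit an enzyme that the buffer has already silenced. If little substrate disappears in an hour, she will have almost no room to detect slowing. If clearance continues, she will be testing only the enzymes that tolerate chelation. Either way, overlapping drug and vehicle curves could be a false negative, and none of her controls would reveal what was missing.

I would have her go ahead with one change: replace the EGTA with calcium chloride at the concentration in her Krebs solution, in both the wash and the assay, keeping the magnesium. Leaving EGTA out from the start matters because adding calcium afterwards would not restore stripped zinc. I am unsure how much activity the present buffer would remove, but fairly confident that it risks hiding the effect she wants to test.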